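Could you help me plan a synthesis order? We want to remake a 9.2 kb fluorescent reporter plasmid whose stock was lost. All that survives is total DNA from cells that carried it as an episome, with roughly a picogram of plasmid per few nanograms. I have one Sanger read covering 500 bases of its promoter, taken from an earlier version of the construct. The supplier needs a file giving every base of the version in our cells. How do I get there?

Your order depends on reading the bases beneath your primers. Amplifying with back-to-back primers would write about 50 bases of the old promoter into your file.

Instead, choose two non-overlapping primers in unique promoter sequence, facing each other with their 5′ ends about 130 bp apart. With PrimeSTAR GXL, the short amplicon does not take over. You also get the entire plasmid plus 130 bp, containing an internal copy of both binding sites.

Per 10 µL, combine GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM each primer and 2 ng DNA. After 30 seconds at 98°C, run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.

Gel-purify the 9.3 kb band, sequence it and assemble de novo. Trim the terminal primers and merge the duplicated ends, calling each site from reads that continue past that primer's 5′ end.

Recovery of differences under the primers is expected from geometry but untested, so check that stretch with flanking primers before ordering.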